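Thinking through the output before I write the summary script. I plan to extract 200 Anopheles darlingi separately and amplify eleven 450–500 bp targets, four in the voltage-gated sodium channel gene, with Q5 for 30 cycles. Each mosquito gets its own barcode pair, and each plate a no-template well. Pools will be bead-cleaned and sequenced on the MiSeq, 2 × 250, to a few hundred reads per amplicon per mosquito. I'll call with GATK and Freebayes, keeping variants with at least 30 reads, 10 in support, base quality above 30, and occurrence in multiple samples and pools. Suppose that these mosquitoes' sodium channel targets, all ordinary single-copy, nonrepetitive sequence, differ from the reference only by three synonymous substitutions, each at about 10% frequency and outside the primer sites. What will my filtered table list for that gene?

I'll start with how strong the real signal is. At 10% frequency among 200 diploid mosquitoes, each substitution has about 40 copies, which means roughly 36 heterozygotes and two homozygotes. Because each mosquito has its own barcodes, a heterozygote shows the variant in about half of a few hundred reads. That easily clears the depth and support filters, and carriers should occur across pools. With no variation under the primers, I have no reason to expect allele dropout.

Could sequencing or alignment errors add something, such as an apparent three-base deletion? A systematic error could recur across samples, so the recurrence filter alone wouldn't remove it. But it would need ten good reads, several percent of one mosquito's coverage, and would still have to be called as a diploid genotype. Q5 and MiSeq indel errors in nonrepetitive sequence are orders of magnitude rarer than that. There are no repeats to encourage slippage or ambiguous gaps, and no paralogs to mismap, so I dismiss this. Polymerase substitutions at any one site should also fall far short.

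I also wonder about the middle of the longest amplicons, where 2 × 250 reads barely meet and quality declines. Inline barcodes could even leave a short gap. A substitution would have to sit in that narrow stretch to be lost, which is possible but unlikely. Aligning the pairs without requiring them to merge, and checking per-base depth, covers it.

I expect the filtered table to list the three synonymous SNPs, each near 10% allele frequency and carried by roughly 38 mosquitoes, mostly heterozygotes. It should contain no deletion and no amino acid changes, and hence no kdr mutations in the regions sequenced. I would write the script on that basis, merging the two callers' records so that each site counts once.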